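At a glance, a glowing fibre running too deep into a larval fly brain reads as a mutant axon overshooting, since a repressor should keep all other cells dark. I now learn that it may just be the larval optic nerve, which escapes that repression for reasons nobody knows.

My other reading concerned people adapting to a rotated cursor. Trials on which they are told not to aim supposedly expose unconscious learning, but probably include some deliberate aiming too. What connects these cases is a suppression assumed to be complete, with its leftovers attributed elsewhere.

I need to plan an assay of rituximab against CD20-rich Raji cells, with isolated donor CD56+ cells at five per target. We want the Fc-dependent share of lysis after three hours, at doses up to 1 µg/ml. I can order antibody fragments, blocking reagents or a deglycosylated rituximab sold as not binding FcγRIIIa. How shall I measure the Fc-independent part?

Deglycosylation would be my repressor, or my instruction not to aim. Any Fc activity surviving it would look like direct killing by rituximab. I couldn't pick it out by eye as I could the nerve, so, as with aiming, I need an independent measure.

Deglycosylated trastuzumab also fails binding tests, yet with primary cells it is only about 200-fold weaker and gives around 40% of parental lysis at 1 µg/ml. Whether rituximab does likewise needs checking. I will titrate intact and deglycosylated forms tenfold from 0.0001 to 1,000 ng/ml per donor, subtracting only antibody-free lysis. Fc independence I will assess with F(ab')2, CD16 blockade and antibody-treated targets alone. If the deglycosylated form still works through CD16, blockade should reduce its killing.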